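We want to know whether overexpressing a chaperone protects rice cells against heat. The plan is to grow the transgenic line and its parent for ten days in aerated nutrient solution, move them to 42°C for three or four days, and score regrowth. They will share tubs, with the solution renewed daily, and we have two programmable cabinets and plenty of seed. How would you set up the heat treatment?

Most people would fret about roots suffocating in warm solution, but you are already aerating it.

My concern is that you want to infer one kind of protection from death, an endpoint that several injuries can produce. When raising the temperature also raises evaporation, an organism faces two challenges at once, and resisting either can keep it alive. Standing in water is no guarantee against the second, since loss can outrun uptake.

For your seedlings, a cabinet at 65% relative humidity goes from a vapor pressure deficit of 1.3 kPa at 28°C to 2.9 kPa at 42°C. If the transgenic line happens to transpire less, it could win by staying hydrated, and you would credit the chaperone with protecting proteins.

Under days of such heat, young rice survives better in saturated air despite losing evaporative cooling, probably because its shoots escape lethal drying. Use that to separate the explanations. Set both cabinets to 42°C, one at 65% and the other near saturation, and put both genotypes in each. Choose a duration that avoids total death or survival, use about 50 seedlings per group in three independent runs, and score after ten days of recovery. Log leaf temperature, and follow leaf relative water content for at least 36 hours, because lines may take a day to diverge. If the advantage narrows in saturated air, water retention is implicated. Whatever persists there is your better evidence for cellular protection.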